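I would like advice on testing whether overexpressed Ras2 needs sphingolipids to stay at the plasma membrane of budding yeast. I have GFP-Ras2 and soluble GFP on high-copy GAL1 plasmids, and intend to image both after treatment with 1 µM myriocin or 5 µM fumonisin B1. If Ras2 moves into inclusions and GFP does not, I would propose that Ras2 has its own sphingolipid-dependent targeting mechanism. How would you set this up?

The most useful addition is GFP carrying only the short Ras2 anchoring tail at its C terminus. With your vector and either drug, expect that protein to form inclusions in roughly four cells out of five, while soluble GFP stays diffuse. You could thus obtain your predicted result with almost all of Ras2 missing. Make a version with the Ste18 tail too, so that you have an anchor from an unrelated protein. The drugs most likely upset plasma membrane protein traffic broadly.

Bring the anchored constructs, GFP-Ras2 and soluble GFP to similar expression levels. Prepare vehicle and drug cultures of each, along with empty vector, and image after 6 hours of galactose induction. Verify that the anchored proteins outline untreated cells, then count cells with inclusions in every condition.

A distinct mechanism would be more credible if full-length Ras2 moved while the anchored controls stayed in place. If they move similarly, report that sphingolipid disruption mislocalizes overexpressed Ras2 as it does anchored GFP, and leave out the claim of a mechanism of its own.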